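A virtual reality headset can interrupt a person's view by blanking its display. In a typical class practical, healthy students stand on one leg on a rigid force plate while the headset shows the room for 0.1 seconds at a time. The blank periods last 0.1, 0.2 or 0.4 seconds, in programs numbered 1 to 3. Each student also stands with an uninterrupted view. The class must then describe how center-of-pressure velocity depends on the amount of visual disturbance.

Begin by converting each program's timings, in seconds, into two quantities:

Occluded fraction = blank / (visible + blank)

Flicker frequency = 1 / (visible + blank)

The programs give 50% at 5 Hz, 67% at 3.3 Hz and 80% at 2 Hz. Each step hides more of the scene but interrupts it less often. Because rapid interruption may itself disturb balance, program number is not a dose, and a slope fitted against it cannot isolate the effect of lost vision.

Analyze the programs as categories, counterbalance their order, and express each as 100 × (program − baseline) / baseline, using the uninterrupted headset view as baseline.

In healthy adults on firm ground, expect a large rise by about half occlusion and little more thereafter. Students with chronic ankle instability might even sway most on program 1, although support for this is slight. These expectations come from goggles, so check them in the headset, adding an eyes-closed reference. To separate the two influences, reprogram the display to vary the blank fraction within a cycle of constant length.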